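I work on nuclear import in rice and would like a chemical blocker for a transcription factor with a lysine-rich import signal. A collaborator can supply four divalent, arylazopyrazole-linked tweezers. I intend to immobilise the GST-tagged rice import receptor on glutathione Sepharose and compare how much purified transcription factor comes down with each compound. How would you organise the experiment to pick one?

Captured prey measures an interaction only if the additive does not itself act on the beads. In work with Importin α and Taspase 1, most such tweezers stick to glutathione Sepharose and make pull-downs uninterpretable. Your proteins differ, but your resin is the same, so check.

Mix bait-free beads and transcription factor with solvent or each tweezer at assay concentration, then wash. Lingering yellow colour or compound-dependent retention disqualifies that pull-down, while leaving the compound a candidate.

I would try fluorescence anisotropy as the main screen, first checking that a Cy5-labelled peptide spanning your import signal binds the receptor saturably. Preincubate 50 nM peptide with 20 µM tweezer, then titrate receptor while holding both concentrations fixed. Bench experience favours this order, as tweezers fail to break up tight complexes. Monitor total intensity, since quenching does not establish competition. Fit a quadratic binding curve and divide the apparent KD by the value without tweezer.

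Pick the largest reproducible increase and, because the peptide may be easier to block, confirm it with the whole transcription factor without resin.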